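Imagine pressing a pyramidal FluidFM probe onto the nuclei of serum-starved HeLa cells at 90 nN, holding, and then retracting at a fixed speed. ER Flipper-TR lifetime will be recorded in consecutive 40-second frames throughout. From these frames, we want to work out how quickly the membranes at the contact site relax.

Let a be the last in-contact lifetime and b the first after retraction. Between them, time passes and the probe leaves, so

b − a = drift + withdrawal change + noise.

Pure relaxation allows no positive withdrawal change. Yet in HeLa, removing a pyramid raises lifetime further. Calculate b − a for each of your cells, estimating drift and noise from the hold. An increase exceeding both cannot be fitted as relaxation. Sharpened cylinders avoid that increase, although they deform nuclei more and puncture at lower force, so use one to measure the rate.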